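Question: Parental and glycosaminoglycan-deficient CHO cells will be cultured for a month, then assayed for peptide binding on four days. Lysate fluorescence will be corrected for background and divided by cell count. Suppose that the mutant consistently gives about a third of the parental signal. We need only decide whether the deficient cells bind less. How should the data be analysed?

Model answer: Unequal cell numbers might seem a concern, but the signals are already expressed per cell. The long culture period also attracts attention, since cells free of a defect can displace those carrying it. In these mutants, heparan sulfate-positive cells sometimes take over, for reasons unknown, making binding resemble the parent's.

To mislead a yes-or-no decision, that mixing would have to conceal the difference. Parent-like cells can narrow a gap but cannot create one, and here a large gap remains. Any mixing would mean that the deficient cells bind even less than measured.

Use the standard analysis. Average technical replicates, calculate each day's log mutant-to-parent ratio, and conclude that binding is lower if the confidence interval for the mean lies below zero.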